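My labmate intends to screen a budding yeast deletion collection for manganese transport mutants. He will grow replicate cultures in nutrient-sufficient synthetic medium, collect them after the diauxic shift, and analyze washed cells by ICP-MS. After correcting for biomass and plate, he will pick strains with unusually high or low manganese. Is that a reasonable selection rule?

Yes, it is. Selecting on the transported metal can fail under these growth conditions when the target is high-affinity iron uptake, because those mutants can keep normal iron while gaining molybdenum. His target is manganese transport, and losing Smf1, Smf2 or Pmr1 clearly changes cellular manganese. The element he plans to measure therefore reports the defect he wants to find, and he has no need for a molybdenum criterion. He should include those three deletions as positive controls and select on manganese as proposed.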